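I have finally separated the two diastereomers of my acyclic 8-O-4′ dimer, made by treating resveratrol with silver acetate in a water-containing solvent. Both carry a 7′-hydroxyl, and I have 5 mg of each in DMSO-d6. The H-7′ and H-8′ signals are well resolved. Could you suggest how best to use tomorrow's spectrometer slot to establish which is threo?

Those signals' splittings are averages over conformers, which probably explains why both isomers show J(7′,8′) slightly exceeding 6 Hz in DMSO-d6. Neither that coupling nor ROE distinguishes them, even when the hydroxyl is replaced by an ether. Spend your slot on matched carbon, HSQC and HMBC spectra. Threo is provisionally the sample whose C-7′ and C-8′ both lie about 0.5–1 ppm further downfield. Afterwards, check the H-8′ doublets in acetone-d6, looking for around 7 Hz in threo and just below 6 Hz in erythro. Precedent is thin, so stay tentative unless both criteria agree.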